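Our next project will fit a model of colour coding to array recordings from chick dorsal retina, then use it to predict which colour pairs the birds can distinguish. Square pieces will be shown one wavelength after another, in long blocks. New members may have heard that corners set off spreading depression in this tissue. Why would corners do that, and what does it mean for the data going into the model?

The wavelengths come in successive blocks, so a wave that suppresses responses midway could enter the model as insensitivity to particular colours. Corners do tend to start waves in chick retina, but the reason is unsettled. Their shape may matter, or they may simply be injured by cutting and handling.

1. Cut a piece 2–3 mm across and round every corner, since a wave from one can cover the piece in a minute or two. Rounding is workable, though not shown to help by itself.
2. Exclude folds and sketch the orientation instead of notching, both as precautions.
3. Transfer by spoon and trim away forceps damage, because minor injury is a known trigger.
4. Watch for an advancing milky front and repeat a reference flash between blocks, so that suppression is not mistaken for tuning.
5. If waves persist, compare square and rounded pieces from the same eyes, noting forceps contacts. Starts at untouched corners implicate shape or cutting, while starts at marks implicate handling.

Fit the model only to blocks bracketed by stable flash responses.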